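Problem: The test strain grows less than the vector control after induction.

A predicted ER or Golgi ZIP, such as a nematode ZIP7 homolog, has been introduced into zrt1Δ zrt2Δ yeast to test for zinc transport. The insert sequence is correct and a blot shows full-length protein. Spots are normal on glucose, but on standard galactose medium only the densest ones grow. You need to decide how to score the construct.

**Possible cause.** The protein may be working. Zinc released from the ER or Golgi can apparently reach inhibitory levels in the cytosol, even in a host that imports it poorly. Expression toxicity and luminal depletion remain alternatives, so score the construct as unresolved for now.

**Key test.** See whether removing zinc helps. That outcome is distinctive, because zinc-limited cells should gain no relief from a general protein burden by losing more zinc.

1. Prepare induction agar containing 20 µM TPEN alongside a solvent-only batch. Do not substitute EDTA, which mainly binds zinc outside the cell.
2. Equalize culture densities and spot dilution series of test and vector strains on each.
3. Repeat with less TPEN if the vector is struggling.
4. Score rescue only when the gap closes and the test strain outgrows its own untreated spots. Damage to the control can close the gap by itself.

**Optional test.** Add 3 mM ZnCl₂ to another plate, as milder doses can miss the effect. Poorer growth backs up TPEN rescue, but means little alone because an unhealthy strain may succumb to any second stress. It does not demonstrate that the protein reached the cell surface. Better growth suggests that the organelle was short of zinc.

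**Confirmation.** Run two assays on induced cells, with vector as the baseline. Expect less light from a ZRT1 promoter-luciferase reporter, indicating more cytosolic zinc. Also expect less alkaline phosphatase activity, measured with p-nitrophenyl phosphate at 405 nm in protein-matched lysates. This suggests reduced secretory zinc without showing that it causes the growth defect.

**Scoring.** TPEN rescue warrants "consistent with zinc transport into the cytosol," and agreement from the other tests makes the call firmer. An unresponsive strain remains unresolved.

**Cautions.** Other ZIPs may depart from this sparsely documented pattern, and TPEN also binds other metals. Check using a transport-dead mutant and zinc add-back, and determine localization separately. For plasma membrane ZIPs, use standard low-zinc complementation.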